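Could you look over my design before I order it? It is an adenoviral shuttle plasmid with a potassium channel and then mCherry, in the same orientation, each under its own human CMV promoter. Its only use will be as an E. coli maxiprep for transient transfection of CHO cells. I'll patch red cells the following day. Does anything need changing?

Your design is fine for that job. Repeated CMV promoters become a concern during adenovirus growth, when the gene between them can be lost, as happens with ChAd63 in HEK293 cells. Your construct goes straight from bacteria into a transient transfection, and duplicate human CMV promoters are stable in plasmids grown in E. coli. You therefore have no reason to swap a promoter or split the cassettes. Order it, run your usual plasmid identity check, and record from the red cells, with mCherry-only cells as your control.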